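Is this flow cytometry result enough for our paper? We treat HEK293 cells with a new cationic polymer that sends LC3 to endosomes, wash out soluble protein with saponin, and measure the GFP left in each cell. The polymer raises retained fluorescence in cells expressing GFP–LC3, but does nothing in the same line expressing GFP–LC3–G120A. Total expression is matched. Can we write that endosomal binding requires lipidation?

**Best answer:** Not yet. Your G120A cells still lipidate their own LC3, which the cytometer cannot see. That protein may take the available sites, so a mutant capable of binding washes out anyway. Matching expression does not remove it.

Put each reporter separately into ATG5 knockouts and their parental line, after confirming by blot that the knockout has no LC3-II even with chloroquine. Run vehicle, polymer and two hours of starvation for all four. Starvation should increase retention only for normal GFP–LC3 in parental cells. Subtract each combination's own vehicle signal, since p62 aggregates in knockouts can hold unlipidated LC3.

If the polymer increases retention of both reporters in knockouts, and imaging places them on endosomes, lipidation is dispensable. If only normal GFP–LC3 in parental cells responds, your claim is supported, provided the target endosomes still form in knockouts. If knockouts retain only the normal reporter, look for remaining lipidation.

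Evidence for this masking is limited and competition is unproven, so your first reading could survive. The knockout will tell you.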